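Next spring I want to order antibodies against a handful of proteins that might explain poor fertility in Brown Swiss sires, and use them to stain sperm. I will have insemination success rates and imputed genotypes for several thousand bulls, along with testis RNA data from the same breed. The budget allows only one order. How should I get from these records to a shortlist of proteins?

My shortlist can only come from loci that I detect, and for fertility in this breed an additive GWAS misses recessive ones. With a fully recessive allele at 20% frequency, I would lose about two thirds of the chi-square signal.

My first attempt will therefore add two scans, coding reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies must exceed 0.5%. If those peaks are stronger, I'll keep the coding with the smaller P value per variant, flipping the 1/0/0 signs so that every effect refers to the alternate allele.

Both the additive and recessive statistics then go into S-PrediXcan and coloc.abf. The prediction models use dosage, but recessive input still yields genes at the missed loci. I want Bonferroni-significant genes with PP.H4 > 0.8 and PP.H3 < 0.5.

If any appear only with recessive input, I'll rerun the scans and gene tests on simulated null traits that preserve relatedness, and set empirical thresholds if the P values are inflated. Survivors are still only candidates, and I'll put them on the antibody shortlist beside the additive hits.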